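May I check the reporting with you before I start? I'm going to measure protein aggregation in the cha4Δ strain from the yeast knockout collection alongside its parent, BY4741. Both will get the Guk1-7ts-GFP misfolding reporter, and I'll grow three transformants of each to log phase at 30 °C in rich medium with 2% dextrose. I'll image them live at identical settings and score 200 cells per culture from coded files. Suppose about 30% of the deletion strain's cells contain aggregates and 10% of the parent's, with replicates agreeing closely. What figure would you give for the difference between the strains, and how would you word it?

The counts would be about 180 of 600 cells in the deletion strain and 60 of 600 in the parent. Counting error is roughly 3 percentage points per deletion culture and 2 per parental culture, giving a standard error of just over 2 points on the difference. The 20-point gap is about nine times that. Neither percentage is near a floor or ceiling, so the scale is not appreciably compressed. Counting alone gives a rough 95% interval of 16 to 24 points, although the reported interval should come from the three cultures per strain.

Collection strains can carry secondary mutations, and all three transformants would inherit any that are present. To explain the result, however, such a mutation would have to triple the frequency of aggregate-bearing cells. A strain might carry a handful of changes among roughly 6,000 genes, few of which would have that effect, and losing CHA4 should impose little selection for suppressors in rich medium. This is therefore an unlikely explanation, and it would not alter the measured difference between these two strains in any case. Complementation or a fresh deletion becomes useful when assigning the effect specifically to CHA4.

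The figure to give is 20 percentage points, or threefold, with both underlying percentages stated. Suitable wording would be: "During log-phase growth at 30 °C in rich medium with 2% dextrose, Guk1-7ts-GFP aggregates were visible in about 30% of cha4Δ cells and 10% of BY4741 cells, a difference of 20 percentage points (threefold; three independent transformants per strain, 200 cells each, scored blind)." The individual culture values should accompany it. "Twenty percent more" is ambiguous, and "three times as much aggregated protein" would overstate a measurement of how many cells contain visible reporter aggregates.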